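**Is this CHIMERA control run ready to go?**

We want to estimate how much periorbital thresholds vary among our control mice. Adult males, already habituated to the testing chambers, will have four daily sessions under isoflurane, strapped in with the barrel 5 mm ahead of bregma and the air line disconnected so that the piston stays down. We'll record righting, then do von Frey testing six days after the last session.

**Best answer**

People will ask whether an unfamiliar chamber could inflate the scatter, but you have covered that with habituation.

What caught my eye was the alignment. Where a force enters the body can decide which effects follow, even when its size is fixed. With real 0.7 J impacts, bregma hits produce periorbital allodynia, while hits at your position leave thresholds near sham despite a similar righting delay. Someone could easily take that delay as proof of a working headache model.

For placement to act in this way, though, something has to strike the head. Your piston never moves, so a mouse lying a few millimeters farther along the bed receives exactly the same treatment: handling, restraint and anesthesia. There is no injury effect to lose. The plan is ready, so run the four sessions, test on day six, and calculate the standard deviation across animals as usual.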